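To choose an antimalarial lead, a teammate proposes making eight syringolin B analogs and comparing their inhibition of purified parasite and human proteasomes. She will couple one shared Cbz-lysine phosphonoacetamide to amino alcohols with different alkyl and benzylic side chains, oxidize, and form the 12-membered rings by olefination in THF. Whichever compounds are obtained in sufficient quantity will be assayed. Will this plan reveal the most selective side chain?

It may not, because poor ring closure could exclude her best compound before the assay. Precursors like hers cyclize in about 20–60% yield. Carrying 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen brings a range of alkyl and benzylic variants to roughly 80–90%.

One change to the shared intermediate serves the whole panel. She should warm α-Cbz-lysine overnight at 40 °C in methanol with NaBH₃CN, 1.2–1.3 equivalents of 2,4-dimethoxybenzaldehyde and 1.1 equivalents of acetic acid. Phosphonoacetylation comes next, using 2 equivalents of diethylphosphonoacetyl imidazolide and 1 of Na₂CO₃ in aqueous dioxane. Coupling, oxidation and closure then follow as planned. Both protecting groups leave in 9:1 TFA/thioanisole over 4 hours at 50 °C, so acid-sensitive appendages go on afterwards.

Introducing Dmb through the amino alcohols is no substitute. It would sit on the amide neighbouring the aldehyde, a placement that prevents ring formation in a phenylalaninol-derived precursor and possibly in others.

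She should build all eight analogs from the ε-Dmb intermediate and rank selectivity once the panel is complete.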